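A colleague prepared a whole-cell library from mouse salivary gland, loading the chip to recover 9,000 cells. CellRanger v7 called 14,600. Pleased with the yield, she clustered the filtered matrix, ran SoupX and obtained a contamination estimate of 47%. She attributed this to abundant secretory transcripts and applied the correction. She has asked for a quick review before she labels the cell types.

The correction should wait, because the apparent bonus of 5,600 cells may explain the high estimate. Whole-cell preparations commonly show 0–10% contamination. Empty droplets accepted as cells contain almost nothing except ambient RNA and can pull the estimate far upward, causing SoupX to subtract real expression.

She should first draw a histogram of log UMIs for the called barcodes. If it has a separate low peak, she should repeat the count with `--force-cells=10800`, about 20% above her target. Setting `--expect-cells` would impose no cap. The low peak should shrink without vanishing, and she should increase the number if none remains.

Next she should cluster provisionally and examine the barcodes below the trough. Any group with markers of its own stays, since glands contain real RNA-poor cells such as lymphocytes. The rest go. She can then recluster and repeat `autoEstCont` using the uncorrected counts and the full raw matrix. Evidence for this remedy comes from one tissue, so she should confirm that nearby caps give similar estimates before correcting.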